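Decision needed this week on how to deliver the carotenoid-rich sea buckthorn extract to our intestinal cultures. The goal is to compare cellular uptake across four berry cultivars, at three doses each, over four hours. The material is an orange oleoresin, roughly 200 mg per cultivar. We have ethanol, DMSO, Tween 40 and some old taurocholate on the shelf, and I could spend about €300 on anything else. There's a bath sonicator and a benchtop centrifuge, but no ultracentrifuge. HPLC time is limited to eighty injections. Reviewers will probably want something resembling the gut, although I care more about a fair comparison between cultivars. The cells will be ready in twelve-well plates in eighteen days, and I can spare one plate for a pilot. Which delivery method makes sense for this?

I'd use Tween 40, because it disperses carotenoids reproducibly with the equipment you have. Ethanol or DMSO alone risks precipitation that differs between cultivars.

First saponify about 50 mg of each oleoresin, since differing oil and carotenoid ester contents would bias uptake. Use 5 to 10% ethanolic KOH with 0.1% BHT for about two hours in the dark, extract into hexane and ether, and wash until neutral. Add Tween in ethanol, dry under nitrogen, then sonicate into warm serum-free medium at 0.05 to 0.1% Tween throughout. Spin, filter and match total carotenoids by absorbance at 450 nm, aiming for 1, 2 and 4 µM.

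Use the pilot plate to check tolerance at all three doses, vehicle and HPLC detection. Include a momentary exposure on ice to estimate surface binding, and wash with 5 mM taurocholate followed by PBS. Budget 36 injections for cells in triplicate, 24 for dosing media, 10 for the pilot and 10 for standards. Report uptake relative to the measured dose, and spend the money on zeaxanthin and β-carotene standards.

If your claim concerns absorption from the berries as eaten, use simulated digestion of unsaponified oleoresin with pancreatin and bile instead. A benchtop spin and 0.22 µm filtration suffice, though it adds variability. Otherwise, offer reviewers that as a single-dose follow-up.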